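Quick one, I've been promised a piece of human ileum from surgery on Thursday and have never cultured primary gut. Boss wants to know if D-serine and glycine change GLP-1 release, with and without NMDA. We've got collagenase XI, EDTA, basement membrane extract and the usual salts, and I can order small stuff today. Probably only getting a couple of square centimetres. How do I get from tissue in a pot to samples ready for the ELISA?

I'd use fresh mucosal pieces on Thursday, since primary ileal cultures are temperamental on a first attempt. Order a DPP-4 inhibitor, forskolin, IBMX, AP5 and a total GLP-1 ELISA, and confirm that ethics approval and consent cover this.

Collect the tissue unfixed in ice-cold buffer. Mine would contain (mM) 138 NaCl, 4.5 KCl, 4.2 NaHCO3, 1.2 NaH2PO4, 2.6 CaCl2, 1.2 MgCl2, 10 HEPES and 5 glucose, at pH 7.4. Rinse, snip the mucosa off the muscle and cut 2 to 3 mm pieces. Equilibrate them individually in oxygenated buffer for 30 minutes at 37 °C.

Switch to 250 µL magnesium-free buffer, to relieve NMDA receptor block, with 0.1% BSA and DPP-4 inhibitor. Collect a 30 minute baseline, then replace it with treatment for 30 minutes. Run vehicle, glycine and D-serine (100 µM each), with and without 100 µM NMDA, in triplicate. Add forskolin/IBMX (10 µM each) as a positive control, and AP5 controls if tissue allows.

Spin samples cold and freeze the supernatants at −80 °C. Express release relative to each piece's baseline, and test ELISA dilutions first.

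For better epithelial access later, digest minced mucosa in about 0.5 mg/mL collagenase XI in 10 minute rounds. Plate crypts overnight on 2% extract in DMEM with 10% serum, antibiotics and 10 µM Y-27632. Plated crypts may detach without magnesium, probably because integrins need it, so keep 1.2 mM in their washes and stimulations unless spare wells stay attached with less. The remaining block could hide an NMDA response.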